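Pull a myosin motor out of a cell extract, wash it, and you may find just one kind of small partner protein attached. Calmodulin, which fills most partner sites on the working motor, can be missing altogether, probably because it lets go quickly and leaves with the wash.

Anatomists meet something similar when they label a whole fish retina for a visual pigment's RNA. The cone cells stain cleanly, yet counts can run low, probably because processing tears away patches of them. In both cases, the survivors look so convincing that nobody asks what the preparation removed.

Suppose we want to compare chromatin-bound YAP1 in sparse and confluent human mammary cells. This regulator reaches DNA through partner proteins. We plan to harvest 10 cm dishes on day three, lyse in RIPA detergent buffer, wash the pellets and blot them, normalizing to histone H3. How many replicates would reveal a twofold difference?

That calculation assumes that an indirect attachment lasts through extraction. Washing selects for whatever grips hardest, so YAP1 could go the way of calmodulin while H3, like the remaining cones, looks perfect. Binding would read low and the density difference could disappear, however many dishes were used.

Some laboratories see major washout and others don't, for unknown reasons, so run a pilot before choosing a number. Ordinary fractionation, checked against immunofluorescence, serves for nuclear-versus-cytoplasmic questions. For chromatin association through harsh washes, first secure the proteins in intact cells with the cleavable crosslinker DSP. Treat rinsed dishes with 1 mM in PBS for 30 minutes at room temperature, then quench with Tris. YAP1 can then stay with chromatin even as 6 M guanidine removes actin and most other background. Rinse the pellet well and cleave the links with DTT before blotting. Include untreated dishes to measure washout, confirm the trend by imaging, and estimate replicates from the scatter among crosslinked samples.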